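A test made just strong enough for a responsive target can fail to register a less responsive one. Part of what is present is then reported as missing.

Proteasomes, the cell's protein shredders, offer an example. Their β5i subunit is measured by how much activity an inhibitor removes. One subtype needs a higher dose, possibly because of a neighbouring subunit, so calibration on a sensitive subtype underestimates β5i. The advice is to calibrate on the hardest subtype while checking that proteasomes without β5i are spared.

**Exercise**

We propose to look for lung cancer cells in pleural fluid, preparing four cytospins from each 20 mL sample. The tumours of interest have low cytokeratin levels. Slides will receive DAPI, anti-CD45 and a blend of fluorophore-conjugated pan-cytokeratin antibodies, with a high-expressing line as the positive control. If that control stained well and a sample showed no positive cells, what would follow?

**Solution**

The control vouches only for targets as responsive as itself, and weaker ones can remain at background. It corresponds to the sensitive proteasome, while the tumour cells correspond to the subtype that escapes. We could not call the fluid tumour-free. Direct blends miss some 90% of weak expressers among blood cells in microwells, which is grounds for suspicion here.

Recognising many isoforms does not ensure enough light per cell. Restain matched slides with unlabelled IgG1 primaries at 5 µg/mL, followed by Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL. The CD45 antibody must be of another subclass, such as IgG2a clone 5B1. Include a dim line, which should become easier to detect, and slides without cytokeratin primaries, which should stay dark. Confirm the identity of any new positives, since mesothelial cells also contain cytokeratin.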